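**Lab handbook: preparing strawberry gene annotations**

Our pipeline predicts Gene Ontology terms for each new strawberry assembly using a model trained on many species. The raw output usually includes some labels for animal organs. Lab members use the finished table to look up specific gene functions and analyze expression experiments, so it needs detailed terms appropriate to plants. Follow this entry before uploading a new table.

1. Allow terms experimentally supported in any green plant, plant-only terms, and their ancestors. Build upward because deleting forbidden branches also removes real plant terms that sit under or regulate animal ones.
2. Review each taxon constraint conflict, since either side may be wrong. Keep real plant processes, reject apparent predictions coded as manual evidence, and recompute ancestors.
3. Replace excluded predictions with the most specific allowed ancestor on every upward path, because the broader function may hold. Record the originals and treat replacements as hypotheses.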